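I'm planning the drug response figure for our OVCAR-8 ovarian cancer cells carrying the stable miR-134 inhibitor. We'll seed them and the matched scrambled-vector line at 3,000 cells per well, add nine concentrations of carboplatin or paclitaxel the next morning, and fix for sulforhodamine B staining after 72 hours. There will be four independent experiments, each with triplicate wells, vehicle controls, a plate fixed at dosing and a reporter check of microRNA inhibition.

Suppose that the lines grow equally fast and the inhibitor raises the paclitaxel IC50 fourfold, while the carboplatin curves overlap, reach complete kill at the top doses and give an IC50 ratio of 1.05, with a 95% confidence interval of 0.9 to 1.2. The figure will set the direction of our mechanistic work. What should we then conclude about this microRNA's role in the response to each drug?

It is tempting to call this effect specific to paclitaxel, but that assumes the assay ran long enough for both drugs. It evidently did for paclitaxel, and equal growth means that slower division cannot explain the fourfold resistance. I would accept that result.

Carboplatin runs on a different clock. It activates slowly, its adducts accumulate, and death may follow several days of arrest. At 72 hours, a protein stain may score doomed cells and future survivors alike, so there is a real risk that the lines have not yet diverged. The interval of 0.9 to 1.2 limits the difference only at that time. Likewise, empty wells at the highest concentrations prove that the drug works without showing that killing has finished at lower ones.

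Label the carboplatin panel as showing no detectable difference after 72 hours, and hold off on claiming unchanged sensitivity. I would add a 120-hour exposure of both lines, extending the dose range downward because the IC50 will probably fall, and choose the mechanistic direction once that ratio is known.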